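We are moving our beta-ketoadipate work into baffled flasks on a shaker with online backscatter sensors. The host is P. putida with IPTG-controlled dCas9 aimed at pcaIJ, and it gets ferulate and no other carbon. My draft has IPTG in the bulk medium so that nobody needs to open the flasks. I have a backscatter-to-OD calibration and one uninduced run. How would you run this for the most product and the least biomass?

Take the IPTG out of the bulk medium and add it once the cells are growing exponentially on ferulate. Repressing a required catabolic step from the outset can give a weaker block, perhaps because cells with little knockdown outgrow the rest. Later dosing can bring the minimum growth rate down by almost half again and leave more carbon in product.

1. Inoculate from a washed, uninduced exponential preculture.
2. Convert backscatter to blank-corrected OD and watch its logarithm. Sample by hand if the sensor is noisy at low density.
3. Dose as soon as that plot rises linearly, with at least three doublings left to dilute existing enzyme. If your uninduced run levels off at OD 2.4, that means before 0.3.
4. Continue for at least 24 hours in total, and expect little change for the first doubling or so after dosing.

Run flasks on your original schedule too, plus an induced non-targeting strain. Compare product per ferulate consumed, biomass and minimum sliding-window growth rate. The timing advantage has only narrow support, so let those flasks decide your final protocol.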